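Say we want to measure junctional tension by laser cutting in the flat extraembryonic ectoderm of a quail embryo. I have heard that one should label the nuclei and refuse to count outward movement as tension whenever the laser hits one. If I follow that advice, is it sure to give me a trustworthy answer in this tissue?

No, it is not guaranteed, but it removes an ambiguity cheaply, as you can see from how the data arise.

A cut releases whatever load the damaged material bears. Tensed material recoils, and compressed surroundings move inward. The laser also damages material above and below its focus, so if a nucleus lies there, the movement follows two injuries. A junction channel shows only one of them, and you cannot assign the movement to the junction alone.

In the fully elongated fly amnioserosa, where nuclei extend under neighbouring cells, junctions usually move inward, and the occasional outward movement goes with cutting a nucleus. The evidence is observational, with no planned comparison of hits and misses. Quail ectoderm lies outside that evidence, so treat hits as a possibility to check.

Label both structures, take stacks at 0.3 µm steps before and after cutting, and mark each nuclear hit. Measure drift in uncut tissue. Outward movement with intact nuclei cannot be explained by a hit, so base your quail tension estimate on those intact-nucleus cuts and list the hits separately.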